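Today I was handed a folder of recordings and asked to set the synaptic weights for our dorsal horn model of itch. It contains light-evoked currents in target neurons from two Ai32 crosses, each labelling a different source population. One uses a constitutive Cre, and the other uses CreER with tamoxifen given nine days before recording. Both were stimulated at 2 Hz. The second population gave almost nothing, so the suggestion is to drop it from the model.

Each of these currents is the end of a chain in which light opens opsin, the source cell spikes and its synapses release transmitter. A flat trace can mean a break anywhere. Nine days after induction, I would expect a few tens of picoamps at most, probably too little for a brief flash to trigger spikes. A zero weight could simply encode our injection schedule.

I will mark that weight as unknown and request recordings at least three weeks after tamoxifen. Because that timing is known for only one line, we need our own plot of peak photocurrent against day, using 500 ms steps at −70 mV. Even then, the inducible cross may have smaller currents.

The constitutive data need checking too. Nts-Cre neurons in intact cord often drop spikes at 2 Hz, although parvalbumin neurons in slices keep up at 10 Hz. Whether cells, lighting or preparation account for this is unresolved. For both sources I want spike probability and jitter at 0.1, 2 and 10 Hz on our rig. I will fit weights only from a rate both follow.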